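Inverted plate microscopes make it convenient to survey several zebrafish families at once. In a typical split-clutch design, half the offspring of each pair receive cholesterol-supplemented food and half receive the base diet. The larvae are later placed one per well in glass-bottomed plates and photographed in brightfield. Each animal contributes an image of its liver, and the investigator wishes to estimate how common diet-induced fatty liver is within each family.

The most consequential setting in this design is the interval between the final meal and the photograph, which should be about 48 hours. A fatty liver appears dark because its droplets scatter light, but around a third of responsive larvae still look clear when recently fed. Investigators often limit fasting to a day for fear of draining the liver of fat. In practice, opacity strengthens through the second day. A single day recovers few of the missed animals, whereas two days reveals nearly all of them. A richer diet is no substitute.

Start feeding five or six days after fertilization, and give two meals daily for about a week. Use 4% cholesterol by weight, and prepare the control food identically apart from the cholesterol. Then count back from the imaging session. If plates will be read at noon on Friday, serve the final meal at 10:00 on Wednesday and move every group into clean, food-free water at noon. Offer nothing on Thursday or Friday.

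Anesthetize the larvae and position them on their sides. Hold illumination, exposure and white balance constant across all plates. Classify each liver as dark or clear, and also calculate its mean gray value divided by that of the adjacent muscle, a ratio that falls as opacity rises. For each family, divide the number of dark livers by the number scored on that diet.

Prolonged starvation can cause steatosis by itself, so each family's fasted controls must remain clear. Validate a subset with Oil Red O or a lipid droplet reporter. Because the schedule has only limited support and stocks differ, photograph some of the same individuals at 0, 24 and 48 hours to find where the diets diverge most.

Describe the outcome as fasting-associated steatosis and give the duration. Opacity does not identify the lipid or establish inflammation or fibrosis, and neither longer fasts nor use in adults can be assumed to work.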